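**A sugar that is silent in STD NMR can still be needed for binding**

When you map a glycan epitope by saturation transfer difference (STD) NMR and see signals only from the terminal sugar, it is natural to conclude that this sugar suffices. For VP1 pentamers of New Jersey polyomavirus (NJPyV), that reading fails. In D2O, 3′-sialyllactose gives STD signals only from sialic acid (Neu5Ac). Galactose H1 is silent, as is H3 at the linkage position. Yet 2 mM 2-O-methyl-α-Neu5Ac shows no detectable binding, and 6′-sialyllactose gives no signals in an equimolar mixture with the 3′ isomer.

Detectable binding under these conditions requires the α2,3-linked portion beyond Neu5Ac. In the crystal structure, the silent galactose supplies nearly a third of the buried interface, contacting D298 through its C4 hydroxyl and C6. These contacts likely explain the requirement, but their contribution to affinity isn't established. Why galactose gives no visible STD signal is also unsettled.

A Neu5Ac-only spectrum can also mean just what it suggests. Human polyomavirus 12 VP1 gives such spectra with both linkages and contacts only Neu5Ac in its crystal structure. Sheep, goose and finch polyomavirus VP1s share that type of site and need no neighbouring sugar contacts in crystals soaked with 20–25 mM ligand. In contrast, chimpanzee polyomavirus VP1 conserves the NJPyV site, gives a very similar spectrum with the isomer mixture, and likely shares the hidden requirement. How much further the requirement extends, or whether it holds for multivalent binding on cells, isn't established, so don't assume that another system is free of it.

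Testing the terminal sugar's methyl glycoside and a linkage isomer alongside the parent glycan works to expose the requirement. Workable conditions are 27 µM protein and 2 s saturation, with 2 mM glycoside in one sample and 1 mM of each isomer in another, where the Neu5Ac equatorial H3 shift distinguishes α2,3 from α2,6. If the glycoside is silent, add the parent to that tube as a positive control, and retest a silent isomer alone to exclude competition.

Report a negative result as no detectable binding at the tested concentration, since weaker binding can fall below the detection limit. This panel can show that one sugar is insufficient, but naming the minimal ligand takes further evidence, such as a test of the disaccharide supported by a complex structure. Keep the neighbouring sugar and its linkage in your proposed ligand unless the glycoside binds on its own, or both linkages bind and a structure shows contacts only with the terminal sugar.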